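How normal is a standard strain? Common laboratory yeast has a defective regulator, Hap1, which raises its free heme. A heme sensor's customary baseline comes from that yeast, so healthy strains with working Hap1 can look deficient by comparison.

A control stock of fruit flies can mislead as well. An unnoticed infection, probably with Nora virus, shortens its life, and a mutant of ordinary lifespan appears to age slowly. The mechanisms differ, but each stock brings a peculiarity that is attributed to something else.

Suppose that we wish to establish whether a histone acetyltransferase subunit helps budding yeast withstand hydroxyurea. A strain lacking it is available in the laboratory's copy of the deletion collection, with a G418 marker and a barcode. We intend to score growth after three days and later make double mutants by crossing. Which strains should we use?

Taking the archived strain would mean trusting its background, as with the heme reference and the control flies. An extra mutation could invent a requirement for the subunit, while a suppressor could hide one. Neither recalibration nor disinfection would remove these.

In histone mutant libraries, even striking phenotypes can go away or grow worse when alleles are rebuilt, and strains that mate normally may have become diploid. Treat both as possibilities for this collection. Make the deletion afresh in a haploid, confirm both junctions by PCR, and test several independent isolates beside their parent, with and without drug. Verify ploidy by flow cytometry before crossing, and require sensitivity to segregate with the deletion.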